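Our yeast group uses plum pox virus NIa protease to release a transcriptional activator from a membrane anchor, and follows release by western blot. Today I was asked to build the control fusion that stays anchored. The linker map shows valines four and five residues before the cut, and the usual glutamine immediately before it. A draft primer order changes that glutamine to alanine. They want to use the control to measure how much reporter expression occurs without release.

Those adjacent valines make me hold the order. This protease favors valine at P4 and a small residue just after the cut, at P1′, and it can occasionally do without glutamine at P1. Move the cut one residue upstream in the proposed mutant, and the P5 valine sits at P4 while the new alanine sits at P1′. Any activator released that way would be mistaken for background.

I will write out the mutant from P8 to P3′ and check shifts of one and two residues both ways, looking for P4 valine paired with P1′ alanine, serine, glycine or threonine. Since the upstream register already fits, I will also make a version with alanine at both P2 and P1, and rescan it.

I cannot promise protection. The shift is inferred from little evidence, and the double change is unproven against plum pox protease. I will therefore blot the original and both mutants, tagged at each end, with active and inactive enzyme. Only a fusion giving no cleavage fragments becomes our control, however strong its full-length band looks.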